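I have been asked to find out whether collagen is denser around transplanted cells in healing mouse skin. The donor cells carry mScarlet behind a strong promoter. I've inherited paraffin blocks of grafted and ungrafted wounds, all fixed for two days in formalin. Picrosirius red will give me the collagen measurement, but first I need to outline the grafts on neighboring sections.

Everything depends on those outlines. My reflex is to order an antibody, but that assumes the mScarlet is dead. With so much protein per cell, a small surviving share could mark the grafts, and I might boil it away during retrieval on the way to a two-day stain.

So I'll try an unstained slide first. I'll heat it to roughly 60°C only until the paraffin melts, use two 3-minute xylenes, and step through 95% ethanol, 75% ethanol and water for 3 minutes each. Then I'll add aqueous antifade with DAPI and take pictures immediately. An ungrafted wound gets the same unsaturated exposure. Hair will glow, so I'll check the green channel and exclude objects bright in both colors.

Can I trust the borders? The evidence I'm leaning on is from lung, and other groups have had mixed luck with bright reporters. Missed cells would put grafted skin into my graft-free category and blur the collagen comparison. I'll immunostain the next section of a definite graft. If the borders agree, I'll use direct images and stain only faint or blank wounds. Otherwise, antibodies will define all my regions.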